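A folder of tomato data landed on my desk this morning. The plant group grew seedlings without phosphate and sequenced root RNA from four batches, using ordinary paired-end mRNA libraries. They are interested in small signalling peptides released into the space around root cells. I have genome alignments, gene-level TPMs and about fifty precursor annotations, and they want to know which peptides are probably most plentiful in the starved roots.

Simply sorting the TPMs could give first place to a peptide these roots hardly produce. A short precursor's transcript may collect most of its reads in a long 3′ UTR, and TPM counts them even when the coding stretch is nearly bare. The sparse evidence I know of comes from animals, so I need to see whether it happens here.

I'll confirm that the alignments are splice-aware and the coding boundaries fit them. My measure will be bases aligned within the coding region divided by its length, with mate overlaps counted once, multimappers divided up and identical paralogues grouped. For each batch, I'll express that depth per million of the summed depth of all coding genes, then rank the averages.

Then comes looking at the actual coverage of the winners and steep fallers. Do reads cross the mature peptide? Is the UTR unusually deep compared with other transcripts that size? If it caused the fall, the lower rank stands. Even coverage should leave the order much the same.

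I'll recommend mass spectrometry of apoplastic fluid, since processing and stability could still reorder the peptides.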